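Seeing every tube stay dispersed, I might hastily decide that short polymers can't clump coated beads. They can, but at concentrations far above those scaled from long chains, possibly because small coils penetrate the coating. The borrowed range misses the effect.

My other reading concerns sequencing a poultry virus. A culture-adapted control gives plenty of viral reads, perhaps through higher titer, so runs planned around it leave field isolates short of data. Both predictions make unfamiliar material look like the familiar kind.

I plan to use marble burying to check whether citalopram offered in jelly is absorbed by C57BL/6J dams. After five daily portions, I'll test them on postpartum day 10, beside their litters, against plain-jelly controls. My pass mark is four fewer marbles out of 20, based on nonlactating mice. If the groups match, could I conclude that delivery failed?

My pass mark is another imported range, and it presumes that controls bury at least four. Dams with pups manage about one, whichever cage they're in. I could reject perfectly good jelly.

So I'll move the litters somewhere warm and out of earshot 30 minutes before testing, and verify that controls bury freely. I'll add injected dams as a positive control, at 5 mg/kg/day intraperitoneally for five days, which should bring them near the floor. Virgins can't stand in for them, since the limited evidence is that this regimen leaves virgins unaffected.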